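Read hastily, a detergent extraction of plasma can seem to yield more extract than it does. At high salt, the detergent may settle between two watery layers. Pouring removes the top one, while the bottom one stays and is measured as though it belonged to the product.

X-ray measurements of peptide aggregates invite a similar mistake. Treat every metal ion detected as bound to peptide, and the binding ratio can be greatly exaggerated, probably because the aggregates also harbour salt. In each case, a number named after one ingredient really covers several.

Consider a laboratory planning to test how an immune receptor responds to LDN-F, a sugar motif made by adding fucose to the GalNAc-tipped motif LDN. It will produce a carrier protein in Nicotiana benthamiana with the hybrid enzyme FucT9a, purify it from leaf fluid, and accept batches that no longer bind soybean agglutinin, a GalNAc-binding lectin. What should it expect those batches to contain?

The lost binding corresponds to the liquid left in the tube, or the total metal. LDN-F, whose fucose masks GalNAc, is the wanted portion. Branches with no GalNAc are the uncounted extra, and they make conversion look better than it is.

How much better is something analogy cannot supply. With FucT9a in this plant, expect limited LDN-F and a substantial amount of fucosylated terminal GlcNAc, formed by a route that remains unsettled. A fucose-recognising receptor might respond to either. The schistosome enzymes FucTD and FucTE also strongly suppress lectin binding while producing mostly LDN-F, without detectable amounts of that side product.

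The laboratory should prefer those enzymes and check its batches by mass spectrometry, after releasing the glycans and digesting away unfucosylated branches. With anthranilic acid labelling in negative mode, on a core bearing xylose and fucose, single LDN-F appears near m/z 1860. Report any fucosylated GlcNAc, near 1657, separately.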